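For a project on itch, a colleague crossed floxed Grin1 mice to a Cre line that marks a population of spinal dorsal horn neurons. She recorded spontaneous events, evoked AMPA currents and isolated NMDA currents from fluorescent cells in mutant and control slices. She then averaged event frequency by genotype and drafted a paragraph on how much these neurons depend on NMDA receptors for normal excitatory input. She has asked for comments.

The genotype average could understate that dependence, because it counts any fluorescent neuron with working receptors as a knockout. If half escape, the apparent effect shrinks by about half.

Escape on that scale is realistic. Htr3A-Cre leaves around half of labeled hippocampal neurogliaform cells with NMDA/AMPA ratios above 1 and only a quarter with no NMDA current, whether pups are one or three weeks old. Nkx2.1-Cre, acting on the same allele, leaves almost no current. Neither predicts a spinal driver, so she must calibrate hers.

Her existing traces should suffice, provided inhibition was blocked and the stimulus stayed constant. For each neuron, she should divide the NMDA peak at +50 mV by the AMPA peak at −70 mV, then plot event frequency against that value. The bottom of the age- and lineage-matched control range separates affected cells from escapers. Absolute NMDA amplitudes will show whether low ratios merely reflect stronger AMPA responses.

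She should then report the groups separately, using escapers as controls within each slice. Pooling is justified if loss turns out to be uniform.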